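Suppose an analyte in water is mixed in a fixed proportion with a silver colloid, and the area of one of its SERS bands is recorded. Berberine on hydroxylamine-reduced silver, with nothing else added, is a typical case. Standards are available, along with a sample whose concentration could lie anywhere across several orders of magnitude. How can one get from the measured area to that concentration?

Write the area as S(c) = c × g(c), where c is the final concentration and g is the signal per unit concentration. Proportional calibration assumes that g is constant. Yet for berberine on this colloid, S peaks near 1 µM and lies on a low plateau at 10–100 µM. Thus g falls steeply, for reasons still unsettled, and one S can have two solutions for c. Other analytes need their own check.

Since g cannot be assumed, measure S across concentrations, using 0.1, 0.5, 1, 5, 10 and 100 µM for berberine. Hold batch and time after mixing fixed so that only c varies.

Diluting the sample by d and adding it to fresh colloid in the same proportion gives S(c/d). Below the peak, dilution lowers S. Above it, dilution raises S or leaves it level. A large d can cross the peak and still lower S, so the steps must be close.

Hence, calibrate directly if S falls steadily from the first step. Otherwise map the curve, read a dilution below the peak, and multiply by the total dilution.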